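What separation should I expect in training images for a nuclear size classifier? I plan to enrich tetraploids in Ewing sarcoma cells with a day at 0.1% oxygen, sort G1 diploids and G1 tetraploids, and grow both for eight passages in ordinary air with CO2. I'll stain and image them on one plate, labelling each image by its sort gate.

Best answer: Imaging batch effects are the familiar danger, but your single plate takes care of those. I would question labels assigned between a harsh treatment and a long recovery, because physiological changes can outlive whatever provoked them. Yeast held longer in slow culture can survive later scarcity less well, despite having reached the same nominal steady state, and nobody knows why.

Here both classes carry a hypoxic past. If your line behaves like the one for which there is evidence, expect two enlarged, heavily overlapping distributions, with a median ratio near one. You could easily blame the classifier or the sorter.

Cells gated as diploid after hypoxia can grow large nuclei six to ten passages later, while unexposed diploids stay put. So take your diploid class from a never-hypoxic sort, passaged alongside. Photograph every fraction early to see which moves, and assign final labels only after DNA cytometry at the passage you image.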